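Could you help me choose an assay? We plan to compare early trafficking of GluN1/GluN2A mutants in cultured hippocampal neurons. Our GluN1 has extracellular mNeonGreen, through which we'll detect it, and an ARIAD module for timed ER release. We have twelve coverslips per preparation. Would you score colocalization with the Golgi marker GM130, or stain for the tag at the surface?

Purely native receptors won't be detected, but tagged GluN1 can pair with native GluN2 subunits and mask a GluN2A mutant's defect, so include a control transfected with tagged GluN1 alone. I'm more wary of inferring movement from the amount in one place. That amount can be small when traffic is brisk, because the material spends its time elsewhere. Chilled macrophages with less fat transporter on their surface can actually take up more fat once warm, possibly by drawing on an internal store.

Your narrow window would be the Golgi. If receptors spend little time there, you would underestimate wild-type export and might miss a mutant's defect.

I'd favour the surface. In HEK293 cells, GluN1/GluN2A can get there within 60 minutes with no detectable rise in GM130 overlap, unlike GluN1/GluN3A, which builds up in the Golgi. The mechanism is unknown, not every lab agrees, and neurons may differ. Check wild type with both readouts at 0, 30, 60 and 120 minutes. If surface delivery is clear by 60, compare mutants then, dividing unpermeabilized antibody staining by native mNeonGreen and keeping no-ligand controls for each.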